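In at least one ovarian cancer line, anionic liposomes densely end-grafted with 100-residue poly(L-glutamate) associate with cells about tenfold less than bare liposomes, despite similar charge. Adsorbing the same polymer over poly(L-arginine) instead raises association to about ten times the bare level. Association here counts surface binding and uptake together. It is tempting to choose a targeting polymer and treat its attachment as a detail, but grafting instead of layering costs about a hundredfold in signal in this system.

One unproven possibility is that grafted chains form a brush that physically hinders cell contact. They could instead repel the cell surface or reduce protein adsorption that helps liposomes bind. The likely explanation for the gain from layering is that the coating presents many glutamate side chains together.

Grafting does not always lower association. Lipid-anchored hyaluronan raises liposome uptake in CD44-rich, but not CD44-poor, liver cancer cells, and dense end-grafted DNA raises uptake of virus-like particles in endothelial cells. The poly(L-glutamate) loss occurs at maximum loading, about 0.15 weight equivalents of polymer to lipid, above which discs or micelles reportedly form. For poly(L-glutamate) grafts at lower density, in other cells or in animals, allow for a loss without assuming its size. The gain from layering extends to polystyrene cores and to other ovarian cancer and glioblastoma lines, where it varies with expression of the glutamine transporter SLC1A5.

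For poly(L-glutamate) targeting, layer anionic liposomes with poly(L-arginine) and then 100-residue poly(L-glutamate) by default. This adds a polycation and two coating steps, but adsorbing poly(L-glutamate) directly onto cationic liposomes gives no gain over uncoated liposomes. Layered particles tend to stay on the cell surface while bare ones enter rapidly, so higher association need not mean more delivery into cells. Saturating doses or very small cores, around 20 nm, let more layered particles enter.

Before committing to any polymer or attachment format, give your cells fluorescent bare and coated particles at the same lipid dose, such as 1 µg/mL for 4 hours. Wash, read fluorescence, subtract background using untreated cells and particle-treated cell-free wells, and correct for particle brightness. If coated particles match or exceed bare ones, budget no extra lipid. If they fall well below, first try 3, 10 and 20 times the dose, since recovery with extra lipid is unproven.

For dense poly(L-glutamate) grafts only, provisionally budget ten times the lipid to match the bare signal. Keep a weakly associating graft only if you need it, its signal rises in proportion to dose and the cells stay viable. Otherwise, switch to bare or layered particles.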